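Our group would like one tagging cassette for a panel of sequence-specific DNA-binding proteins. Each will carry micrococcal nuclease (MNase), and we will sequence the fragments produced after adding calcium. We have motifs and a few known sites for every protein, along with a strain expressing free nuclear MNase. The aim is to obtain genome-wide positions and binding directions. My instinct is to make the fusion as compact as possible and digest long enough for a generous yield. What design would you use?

I would use a fairly long linker and a brief digestion. A compact fusion need not cut more precisely, and it can fail altogether, probably because some termini are held too far from DNA.

1. Give the cassette about 33 mostly hydrophilic linker residues. Use eight encoded by the vector, followed by 3×FLAG with a few junction residues. FLAG must lie between the protein and MNase to contribute length.

2. Pursue direction through the attachment point. Review each domain map and prefer the terminus nearest the bound DNA. If a flexible tail or another domain intervenes, anticipate cleavage on either side and consider the other end.

3. Treat shortening as a separate test for each protein, always with the long construct in parallel. When an expressed fusion fails to cut, add length before declaring it unbound. The 33-residue default has been examined in only a few yeast factors and is not a known optimum, so recheck it in your system.

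4. Take the main sample at about 30 seconds. Derive both positions and directions from it, reading direction only at motifs with p < 0.001 because weak matches may hide asymmetry.

5. Multiply end counts by genome size over mapped fragments, and subtract your identically scaled free MNase data. Average per base across 100 bp windows aligned by motif strand.

6. Confirm that known sites stand well above random regions, typically by around tenfold or more. A dominant flank then indicates orientation. Equal flanks can still come from an oriented protein, and internal cuts may reflect a bipartite motif's accessible spacer.

7. If you also digest for 20 minutes, verify new poor-motif peaks by another assay. They might be nonspecific cuts near true sites, which free MNase would not rule out. As a first check, apply the same motif search and alignment to random sites, and compare DNA shape and distance to strong sites.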